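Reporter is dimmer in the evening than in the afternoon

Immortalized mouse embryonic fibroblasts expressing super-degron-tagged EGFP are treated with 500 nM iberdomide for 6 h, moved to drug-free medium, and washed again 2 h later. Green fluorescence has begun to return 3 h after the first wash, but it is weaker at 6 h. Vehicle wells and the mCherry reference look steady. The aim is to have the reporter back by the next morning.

The likely cause is too much iberdomide. This relapse is typical after 0.1–1 μM, and a second wash does not prevent it. Lingering drug may explain it, although that is unproven.

Repeat with 10 nM before trying more washes. Native mouse cereblon degrades the reporter almost as fast at that concentration, and you can expect around 70% of baseline from 3 h through 24 h after washout. Confirm that the vehicle-normalized readings at 6 h and 24 h remain near or above the 3 h reading, and go lower if they do not.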